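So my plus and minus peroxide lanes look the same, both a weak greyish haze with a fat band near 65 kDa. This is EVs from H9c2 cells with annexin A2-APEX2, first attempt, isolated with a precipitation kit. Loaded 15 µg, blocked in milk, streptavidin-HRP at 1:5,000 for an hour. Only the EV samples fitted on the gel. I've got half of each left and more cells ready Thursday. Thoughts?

My first suspect is the milk, which contains biotin and ties up streptavidin-HRP. The fat band is probably serum albumin brought down by the kit, so much of your 15 µg may not be vesicles. This blot can't yet tell you whether labelling worked.

Rerun part of what's left, blocking and probing in 3% BSA in TBST at the same dilution. Include any biotinylated protein as a detection control, and stain with Ponceau first, since a heavy 65 kDa band there supports albumin. Save some sample to blot for the fusion, expected near 65 kDa too, where albumin could mask it.

On Thursday, make room for cell lysates with and without peroxide. Use 500 µM biotin-phenol for 30 minutes, then fresh 1 mM peroxide for one minute, and quench with ascorbate, Trolox and azide. Endogenous biotinylated bands near 75 and 130 kDa show that detection works. If they appear without a peroxide-dependent smear, check expression and replace the peroxide.

Take the medium off before adding any reagent, concentrate it about tenfold, precipitate the EVs and label the intact pellet separately. If you labelled on the dish last time, that can leave EVs blank even when cells label well, possibly because they're so dilute in the medium.

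If cells label but pelleted EVs don't, suspect too few vesicles or too little fusion in them. Collect for 24 hours in serum-free medium if the cells tolerate it, and swap the kit for size exclusion or ultracentrifugation with a PBS wash. Then label the cleaned, concentrated vesicles directly in PBS, where serum can't consume the peroxide.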